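Anyone timing yeast meiosis by release of the protein Cdc14 would think that chromosomes separate earlier than they do in cells lacking the checkpoint protein Mad2. Release normally marks separation, but in these mutants it often comes beforehand, and nobody knows why. A dependable sign can lose its meaning in another genetic background.

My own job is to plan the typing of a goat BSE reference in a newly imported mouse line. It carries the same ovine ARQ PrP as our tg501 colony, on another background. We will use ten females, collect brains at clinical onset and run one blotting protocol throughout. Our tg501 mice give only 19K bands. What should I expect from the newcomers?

I'm again asking a sign to survive a change of background, although the host helps to produce it. Band size corresponds to Cdc14 release, and the imported line to the mutant, though only the pattern is shared. Were 21K to appear, I might condemn a sound reference as scrapie-contaminated.

I can't promise uniform 19K. Goat BSE gives some 21K brains in tgShpIX, which also shares tg501's PrP, and in bank voles. The explanation is unsettled, so for my line this remains a suspicion.

I'll blot each brain separately beside a scrapie reference and tally 19K, 21K and mixed patterns. I'll also test the same homogenate in ovine VRQ and bovine PrP mice. Efficiency, combining fraction positive with speed of disease, should be lowest in VRQ mice if it is BSE.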